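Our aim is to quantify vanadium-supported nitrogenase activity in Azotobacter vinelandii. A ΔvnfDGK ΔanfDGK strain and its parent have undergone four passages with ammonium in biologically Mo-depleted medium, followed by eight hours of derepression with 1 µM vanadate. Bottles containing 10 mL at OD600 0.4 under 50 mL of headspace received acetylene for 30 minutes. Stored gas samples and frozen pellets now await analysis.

Ordinarily the mutant would define background, but that could subtract away nearly the whole signal. In this medium it accumulates NifDK, which plausibly takes up FeV-co, and it can equal the parent in ethylene output and ethane fraction. Cell-free bottles will therefore define background.

Standards will cover parental output for both strains. Using ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL, a planning rate of 1.8 nmol/min/mL at OD600 1 predicts about 110 ppm ethylene. Ethane at 0.6% would be about 0.65 ppm. We will measure it with 500 µL injections on Porapak N at 60°C, verifying detection at half that level. These expectations have limited support, so initial injections will refine the ranges.

Pellets will undergo deletion PCR, immunoblotting for NifDK, VnfK and VnfG, and ICP-MS. Cellular Mo below 0.7 pmol per mL at OD600 1 would explain at most about 0.14 nmol/min/mL. We will add Mo-replete and ΔnifDK cultures for comparison.

Ethane will not count as proof of Vnf protein activity. Claiming FeV-co insertion would require vanadium-free cultures and purified NifDK.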